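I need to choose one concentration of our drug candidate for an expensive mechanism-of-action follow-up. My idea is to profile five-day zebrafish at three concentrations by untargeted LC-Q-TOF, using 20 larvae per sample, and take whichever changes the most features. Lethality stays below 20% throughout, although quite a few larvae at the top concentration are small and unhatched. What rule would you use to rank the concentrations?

Change the sampling before ranking anything. In a tube of 20, a few badly delayed larvae can pass for a strong drug response across the group, sending your follow-up after general toxicity.

Measure 8–12 larvae individually per concentration and for same-clutch controls, recording each animal's condition and including normal and delayed ones. One freeze-dried larva milled in 500 µL of 80% isopropanol can rival ten for filtered features on a sensitive instrument. Reports are inconsistent, so verify this with one, two and ten larvae. Keep a control pool, diluted to one larva equivalent, solely for quality control.

After filtering, divide intensities by that pool's batch median and then the clutch's control median. Label delay on a principal component plot, and search later components for treatment patterns if delayed animals dominate the first.

Now count increased and decreased features separately at each concentration. If increases drop while decreases keep climbing alongside severe delay, suspect general toxicity. Take forward a lower concentration that still shows a treatment pattern.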